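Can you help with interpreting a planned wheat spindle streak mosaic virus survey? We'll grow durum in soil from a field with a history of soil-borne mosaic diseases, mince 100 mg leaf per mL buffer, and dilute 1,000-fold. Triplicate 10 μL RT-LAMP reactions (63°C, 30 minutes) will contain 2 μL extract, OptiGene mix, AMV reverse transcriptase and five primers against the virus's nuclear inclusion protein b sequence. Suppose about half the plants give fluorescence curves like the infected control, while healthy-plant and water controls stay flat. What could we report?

Such soil may also carry soil-borne cereal mosaic or soil-borne wheat mosaic virus, so could either give these curves? Both are furoviruses, whereas your target is a bymovirus, and their polymerase sequences are very distant from its NIb. LAMP needs at least six matching sites in the right arrangement, making cross-amplification implausible. The flat controls also argue against plant-derived signal or reagent contamination, and the curves resemble your true positive.

You could report that wheat spindle streak mosaic virus was detected by RT-LAMP in the leaves of about half the plants, giving the count and confidence interval, and that the soil carries inoculum able to infect durum.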